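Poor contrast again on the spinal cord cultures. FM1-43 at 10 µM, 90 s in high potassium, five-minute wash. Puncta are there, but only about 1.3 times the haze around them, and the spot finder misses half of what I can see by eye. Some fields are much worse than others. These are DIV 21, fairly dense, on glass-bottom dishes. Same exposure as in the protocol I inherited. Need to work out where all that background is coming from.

My best bet is dye retained on glia, debris and overlapping neurites in these dense cultures. I'll wash for ten minutes in flowing, calcium-free saline, including a minute or two of 1 mM ADVASEP-7, with 10 µM CNQX and 50 µM APV to limit spontaneous unloading.

To locate the background, I'll compare good and bad fields in transmitted light and image an unstained dish. Haze that washes away is surface dye. Bright patches that persist suggest damaged cells or glial uptake, so I'll try 5 µM dye and thinner areas. Haze without dye means autofluorescence or camera offset, which I should subtract before judging contrast.

For spot finding, I'll destain with high potassium and use the before-minus-after image. If thick regions still swamp the puncta, I'll use confocal or plate more sparsely.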